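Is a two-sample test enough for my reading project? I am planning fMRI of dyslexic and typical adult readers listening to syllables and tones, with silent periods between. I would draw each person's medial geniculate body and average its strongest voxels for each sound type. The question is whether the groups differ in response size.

The test may be fine, but it takes your extracted values as given. It cannot tell you whether another sensible definition of the nucleus would change the answer.

That can happen one relay lower, in the inferior colliculus of people with unilateral tinnitus. Their response can significantly exceed that of controls with personal outlines and voxels chosen per condition, and fail to do so with a common template and fixed voxels. Changing just the outline shifts the left colliculus response, and is probably the more important change. The evidence is narrow, so for the geniculate and dyslexia, treat it as grounds for the following check.

First, prepare two outlines on each side. Use a shared template for one, and draw the other without knowing who is dyslexic. Don't assume that either is the truth.

Second, pick a voxel rule to use in both. One practical option is to rank the outline's voxels by each person's F-test of all sounds against silence and retain the highest 10%. Express responses as percent change from those voxels' baseline. At 2 mm resolution, expect very few voxels to remain.

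Third, run exactly the same group model on both extractions. This is the main comparison, because only the outline has changed.

Fourth, compare the sizes and confidence intervals of the two group differences. Similar estimates with usefully narrow intervals are robust to these outlines. Anything less should be reported provisionally, with both values. A p-value crossing 0.05 does not itself show that the estimates disagree.

Fifth, leave the outline alone and repeat the comparison between fixed voxels and your original selection by sound type.

Preregister both comparisons, and commit to stating a dyslexia-related difference firmly only if it comes through each of them.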